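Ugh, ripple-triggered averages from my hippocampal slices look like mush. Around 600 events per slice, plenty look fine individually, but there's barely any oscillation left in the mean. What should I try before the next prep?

Most likely your events are aligned at different phases, so the cycles cancel. Triggering on a threshold crossing, envelope peak or sharp wave peak will do that, since at 200 Hz just 2.5 ms of jitter puts a peak on top of a trough. You can test this on the data you already have.

1. Realign on a ripple trough. Apply a zero-phase filter at roughly 120 to 300 Hz, find the trough nearest each envelope maximum, and average the raw traces over 50 ms either side. Always use the same polarity, because taking the largest absolute value mixes peaks and troughs. If you sampled below about 5 kHz, upsample first.

2. If the center sharpens but the flanks fade, look at frequency spread. Split events into bins about 20 Hz wide and average each separately. Some fading is normal, and three to five clear cycles is a good result.

3. If it is still messy, check what you are including. Inspect 50 random events for unit spikes, noise and overlapping ripples, and require at least three or four cycles visible in the raw trace.

4. Compare the first and last hundred events. A shift in frequency or shape suggests drifting temperature, slice health or electrode position, so average only the stable period.

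The quickest diagnostic is to stack the filtered events as an image, one row each, sorted by frequency. Ragged stripes at time zero mean bad alignment, while a straight central stripe with fanning neighbors means frequency spread. Also run event-free stretches through the same procedure, because even noise gives a small oscillation when aligned on its troughs.

If the events are simply too variable, average their individual wavelet power spectrograms, which does not depend on phase, and show a few raw examples alongside. With good individual ripples, I wouldn't change the prep unless you find drift, in which case check bath temperature and flow first.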